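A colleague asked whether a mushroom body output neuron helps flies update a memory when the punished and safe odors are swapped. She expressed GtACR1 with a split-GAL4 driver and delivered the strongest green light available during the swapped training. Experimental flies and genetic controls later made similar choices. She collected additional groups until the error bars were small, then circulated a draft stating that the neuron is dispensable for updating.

The most important step is to repeat the experiment at lower light doses, each with its own genetic controls. Silencing can change learning in dim light yet leave no detectable phenotype at the brightest setting. Her extra groups improved the estimate at one dose and left all others unexamined. The revision should proceed as follows.

1. Test widely spaced settings, starting with 1, 5, 20 and 100 percent. Widen the range if an effect appears only at an extreme.
2. Write down irradiance at the flies, pulse frequency, duty cycle and duration, and vary only one. Mean irradiance is peak irradiance multiplied by duty cycle. Measure each chamber, since different diffusers make the same percentage deliver different doses.
3. Run the controls alongside the experimental flies at all settings, because light alone can shift behavior. Continue to restrict illumination to the swapped training.
4. Take the experimental mean minus the control mean at each setting, give its confidence interval, and correct for multiple comparisons. Test the genotype-by-dose interaction. One significant result beside a nonsignificant one does not establish a difference between them.
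5. Examine locomotion, as impaired walking makes choice scores unreliable.
6. Confirm any effective setting in fresh flies, ideally recording the neuron at both effective and ineffective doses. Start a new series for any other driver or opsin.

The paper should present all doses. A reproducible effect confined to dim light would support a contribution under those conditions. "Dispensable" needs negligible effects across the range and verified inhibition. For now, the draft should read, "No effect was detected at this dose, and a contribution remains possible."

Her conclusion may yet hold, and bright light works well for some neurons. Evidence for disappearing effects covers very few cell types and establishes neither a mechanism nor a best dose, which is why she needs to measure the range herself.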